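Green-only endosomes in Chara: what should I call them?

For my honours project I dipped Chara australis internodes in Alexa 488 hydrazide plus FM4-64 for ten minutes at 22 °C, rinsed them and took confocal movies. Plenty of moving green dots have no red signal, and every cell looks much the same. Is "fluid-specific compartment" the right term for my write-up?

Hold off on naming them. The wall may delay one dye more than the other, which would produce green-only vesicles in every cell. Repeat with prechilled internodes, keeping them in both dyes on ice for 45 minutes so that both can soak through while uptake is stopped. Rinse ice-cold, then allow 40 minutes at room temperature, giving your original treatment an equal chase. Count what fraction of green dots are also red. If nearly all now are, write "probable staining or detection effect". That would neither prove the wall responsible nor exclude a little sorting.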